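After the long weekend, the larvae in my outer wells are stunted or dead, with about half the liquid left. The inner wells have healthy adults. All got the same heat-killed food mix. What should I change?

Stop the evaporation. Losing half the liquid doubles the salt concentration, and the healthy inner wells show your food is fine.

Use only the inner wells for worms and fill the outer ring with sterile water, about 200 µL each in a 96-well plate. Keep lidded plates in a loosely closed box with wet paper towels, away from the incubator fan. If you need every well, use sealing film and air the plates twice a week.

Weigh a plate before and after the next weekend. If it loses more than about 5% of its liquid, add humidity and top up low wells with sterile water, since medium adds more salt. Exclude this run's outer wells, survivors included, and check volumes in the next ring before trusting those.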